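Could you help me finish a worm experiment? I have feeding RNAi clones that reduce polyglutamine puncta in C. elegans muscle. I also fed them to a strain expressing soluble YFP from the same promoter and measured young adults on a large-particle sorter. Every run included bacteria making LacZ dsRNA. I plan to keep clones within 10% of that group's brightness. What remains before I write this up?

First establish that your LacZ worms have normal brightness. A short match to a worm transcript could lower YFP, in which case clones that lower it just as much would pass. Consistent sorter runs would not expose this. The warning comes from a single qualitative report in fly cells, so test it in your animals.

1. Search both LacZ strands for 19-nucleotide matches to worm transcripts, and pick an unrelated control insert without any.

2. Feed synchronized worms each control, or the same bacterial strain making no dsRNA, on identical plates. This comparison matters most.

3. Divide each control's fluorescence per worm by the no-dsRNA value, and obtain confidence intervals from separate experiments.

4. If all groups agree well within 10%, your filter stands. If both controls fall equally, suspect dsRNA feeding generally and keep a matched dsRNA baseline.

5. If LacZ alone falls, provisionally multiply your clone ratios by its ratio. Then repeat both brightness and puncta measurements against a validated control.

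Confirm the survivors with non-overlapping inserts before writing.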